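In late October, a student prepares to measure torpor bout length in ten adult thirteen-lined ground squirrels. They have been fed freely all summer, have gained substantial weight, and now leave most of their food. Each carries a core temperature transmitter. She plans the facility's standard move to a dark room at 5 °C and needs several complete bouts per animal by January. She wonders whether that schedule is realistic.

Question 1. When does generous feeding hold up a hibernation experiment?

It does so in Syrian hamsters, which are facultative hibernators that store food and eat between bouts. Kept cold under short days with plenty to eat, they take around three months to start. Three weeks of acclimation followed by daily rations of 10 g, 5 g and then 3 g can reduce that to about a month, provided they weigh roughly 115–135 g. Shortage supplies a trigger that the well-fed hamster lacks.

Question 2. Should the student expect the same delay?

No. Her animals are thirteen-lined ground squirrels, which are obligate hibernators that live on body fat. An internal annual rhythm drives their summer fattening and autumn loss of appetite, and by late October they are ready to hibernate. Summer feeding built the reserve they need. There is no missing food cue to supply, and the hamster rations and weight range are not established for this species. Her usual procedure is appropriate, and January is realistic.

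Question 3. How should she proceed?

She should confirm that her approval covers the planned housing, weigh each squirrel, check its condition and test its transmitter. She should then move the animals into individual cages with nesting material in the cold room, handling food and water according to the facility's established squirrel protocol. Torpor will typically begin within days to a few weeks.

She should record core temperature often enough to resolve arousals, keep disturbance low, and carry out the required welfare checks. Limits for intervention should be agreed beforehand with the veterinarian, who should be called immediately if breathing cannot be detected. Using one temperature threshold throughout, she can measure each bout from entry to spontaneous rewarming, flag any arousal caused by disturbance, and summarize bout length per animal. Early bouts tend to be shorter, so she should report their dates too.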